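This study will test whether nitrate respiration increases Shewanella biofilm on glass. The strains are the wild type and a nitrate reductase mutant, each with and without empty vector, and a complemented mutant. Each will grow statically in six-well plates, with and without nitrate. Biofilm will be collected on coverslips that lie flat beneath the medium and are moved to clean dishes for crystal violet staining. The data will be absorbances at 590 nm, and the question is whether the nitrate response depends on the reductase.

We will extract each coverslip whole and analyze one value per coverslip. Dividing the stain by region matters when an extract combines a heavy air–liquid ring with a submerged film. An empty vector can enlarge such a ring and pull the apparent response toward one. Here the coverslips stay submerged and leave the culture plate before staining, so any ring remains behind and contributes no dye.

1. We will grow independent cultures of every strain on separate days, splitting each between nitrate and no nitrate. Coverslips in sterile medium will serve as blanks.
2. All coverslips will be rinsed, stained, washed and dried identically. Each will then be extracted for 15 minutes in the same volume of 30% acetic acid.
3. Equal aliquots will be read, with dilution where needed to stay within the reader's linear range. Retained stain will be calculated as (absorbance − blank) × dilution factor × extraction volume.
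4. Technical replicates will be averaged, making the independent culture the unit of analysis. Each culture's response will be its stain with nitrate divided by its stain without nitrate.
5. The primary comparison will be the difference in log response between plasmid-free wild type and mutant, accounting for day. We will report it as a ratio of fold changes with a 95% confidence interval.
6. Secondary comparisons will set the complemented mutant against the empty-vector mutant to test rescue, and each empty-vector strain against its plasmid-free parent to detect effects of carriage or selection.
7. Nitrite in the spent medium will provide an independent check that complementation restores nitrate reduction.

A response that weakens in the mutant and returns on complementation will support a role for the reductase. A fold change near one with a narrow interval will be taken at face value as little or no effect on biofilm on submerged glass.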